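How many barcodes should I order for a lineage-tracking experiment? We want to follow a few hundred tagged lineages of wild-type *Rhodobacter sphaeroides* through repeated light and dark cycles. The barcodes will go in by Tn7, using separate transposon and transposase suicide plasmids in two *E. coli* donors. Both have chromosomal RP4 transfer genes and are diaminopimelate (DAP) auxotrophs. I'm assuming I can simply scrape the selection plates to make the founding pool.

Your pool can't contain more lineages than you recover integrants, and that mating can give you zero. This is established for one wild-type *R. sphaeroides* background. Adding a conjugal helper recovers integrants even though the donors already encode transfer functions. No one has worked out why, but include it from day one.

Use a DAP auxotroph carrying pEVS104. As a first setting, take the recipe that works in *Novosphingobium aromaticivorans*: with everything at OD600 3, use 400 µL each of helper and transposon donor, 200 µL transposase donor and 1 mL recipient. Pellet at 4,000 × g and give the cells 4 hours at 30°C on nonselective agar containing 300 µM DAP. Resuspend, select without DAP and check some colonies by junction PCR.

Still short of colonies? A recipient already making TnsABCD from pTNS++ does substantially better than the two-donor mating, though it isn't guaranteed to beat the helper, and you'll need to cure the plasmid.

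Order far more barcodes than lineages so that duplicates are rare, and use a pilot with the helper to decide how many matings to pool.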